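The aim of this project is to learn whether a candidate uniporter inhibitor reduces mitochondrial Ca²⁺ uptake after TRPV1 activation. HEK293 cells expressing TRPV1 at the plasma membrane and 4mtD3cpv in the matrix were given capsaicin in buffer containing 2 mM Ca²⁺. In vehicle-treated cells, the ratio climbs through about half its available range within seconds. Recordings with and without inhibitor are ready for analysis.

We will analyze the 4mtD3cpv ratios as usual. This sensor can miss a slow ER leak despite responding to ATP. Studying ER-resident TRPV1 would therefore call for mito-R-GECO1, up to 10 µM resiniferatoxin and early imaging, since that rise can reverse within half an hour. Our channels instead admit extracellular Ca²⁺ and produce a large, unsaturated response, so sensitivity is adequate. We will subtract background, divide each cell's peak ratio change by its baseline ratio, and compare inhibitor with vehicle across independent cultures.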